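## Short pulses miss slow responders

Optotagging usually accepts a unit only if brief light pulses evoke reliable spikes with short latency and low jitter. In the rat locus coeruleus (LC), reading failure on this test as absence of opsin is unsafe: opsin-expressing neurons can respond slowly and variably. In anaesthetized rats, some light-excited units need pulses of about 0.1–1 s. Expect short-pulse criteria to discard roughly a third to a half of light-excited units, an estimate resting on few cells.

## What to do

Confirm that expression is confined to noradrenergic cells by staining for dopamine β-hydroxylase. Find LC units by their spontaneous firing and large spikes lasting at least 1 ms. As a workable starting point, deliver 1 s, 20 mW, 445 nm pulses and keep units whose firing rises above baseline. Then test locking with 5–100 ms pulses and note which units need longer ones. Short-pulse locking remains good positive evidence of tagging.

## Why responses are slow

Smaller currents take longer to charge a membrane to threshold. In rat LC slices, cells with large photocurrents fire within milliseconds, while those with small photocurrents often need longer pulses and show more jitter. This is a likely explanation for slow units in vivo.

In slices, activating transduced cells often inhibits untransduced neighbours rather than exciting them, though this rests on observations without published supporting data. In vivo, excitation through gap junctions, wider circuits or heating remains possible, so a rate increase alone does not prove direct activation.

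## Check your preparation

Results differ between labs, so check in slices from your preparation that long pulses excite opsin-labelled cells but not their unlabelled neighbours. If unlabelled cells are excited too, report slow responders separately.

## Where this applies

Slow responders occur in male Wistar rat LC expressing ChR2(H134R) after local or spinal CAV2-PRS-ChR2-mCherry injection, in both juvenile slices and anaesthetized adults. For awake animals, mice, the A5 or A7 groups, and other opsins or promoters, treat long-pulse tagging as untested and slow responders as candidates.

## The default

In anaesthetized rat LC with noradrenergic-specific expression, count long-pulse responders as provisionally tagged and record which pulse length each needed.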